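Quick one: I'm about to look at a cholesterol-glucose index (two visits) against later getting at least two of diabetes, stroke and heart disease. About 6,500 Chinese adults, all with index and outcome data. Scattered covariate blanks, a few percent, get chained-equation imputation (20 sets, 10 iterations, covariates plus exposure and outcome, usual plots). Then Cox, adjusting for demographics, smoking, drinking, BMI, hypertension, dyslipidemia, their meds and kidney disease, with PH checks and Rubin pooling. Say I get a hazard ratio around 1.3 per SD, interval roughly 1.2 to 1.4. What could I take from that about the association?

The first consideration is whether imputed covariates could create the association. Exposure and outcome are observed for everyone, so imputation affects only the adjustment, and only for a few percent of values. Including exposure and outcome in the imputation model is appropriate because it preserves their relationships with the covariates, ideally with the outcome entered as the event indicator and cumulative hazard. Rubin pooling carries the added uncertainty into the interval.

A hazard ratio of 1.3 is about 0.26 on the log scale. As a rough illustration, if full adjustment removed 0.2 from the crude coefficient and imputation failed entirely to adjust 5% of participants, the leftover bias would be about 0.01. Explaining away the result would take some 25 times that. Even moderately nonrandom missingness is very unlikely to do so, and twenty sets are ample.

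A separate consideration is what the association means. Glucose is part of the index and also defines diabetes, while anyone with diabetes at the start needs only one further diagnosis. This could account for a substantial share of the estimate. It would not make the association false, but it limits any claim that the index captures something beyond glycaemia. Stratifying by baseline disease and comparing the index with glucose alone would address that further claim.

Provided the proportional hazards checks are satisfactory and cases are counted after the second visit, the result would support a positive adjusted association in this cohort. Each standard deviation of the index would correspond to roughly a 30% higher hazard of developing at least two of the three conditions, with about 20% to 40% compatible with the data. The imputation gives no good reason to discount it, and a complete-case analysis should be similar. It should be reported as an association, without implying causation or added value over glucose.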